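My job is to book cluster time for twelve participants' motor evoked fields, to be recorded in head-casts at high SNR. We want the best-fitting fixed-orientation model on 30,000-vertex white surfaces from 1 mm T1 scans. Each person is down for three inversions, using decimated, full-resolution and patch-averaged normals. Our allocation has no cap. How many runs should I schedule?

Running out of processor hours is no concern without a cap. But are these really three alternatives? Versions of one approximation share its faults, and when their differences fall below an instrument's resolving power, comparing them settles nothing.

All three describe the white boundary. The two refinements move its normals about 10°, probably too little for MEG, which begins to notice at around 15°. I could finish 36 runs, find no winner and wrongly declare our orientations as good as they can be.

The candidate likely to gain is missing: white-to-pial link vectors, about 25° from the normals. I'll put mesh preparation first, keeping identical vertices and triangles in both decimated surfaces, then point each white source at its pial counterpart and recompute lead fields. After that I'll book 24 inversions, one with decimated normals and one with links per person, and count free energy differences above 3 and below −3 separately.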